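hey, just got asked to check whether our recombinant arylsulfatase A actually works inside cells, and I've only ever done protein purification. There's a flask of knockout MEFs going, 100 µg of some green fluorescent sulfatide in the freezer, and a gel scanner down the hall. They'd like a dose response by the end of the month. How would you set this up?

Feed the cells enzyme, load the sulfatide, and measure its breakdown by TLC. First check your enzyme's source: uptake needs mannose 6-phosphate, so use mammalian-expressed protein.

1. Seed 12-well plates. Pilot untreated and top-dose wells, plus wild-type cells if available.
2. Give enzyme for 24 hours, eventually testing 0 and 0.01 to 10 µg/mL in duplicate.
3. Wash, add 1 µM sulfatide complexed with fatty-acid-free BSA (0.5 mL/well, serum-free) for 4 hours, wash, then chase overnight without phenol red. Your stock covers roughly 200 wells.
4. Keep the chase medium, since products largely leave the cells. Extract medium plus cells with 2:1 chloroform/methanol, and dry the lower phase.
5. Run on silica in chloroform/methanol/water (65:25:4) in a hood. Galactosylceramide and later products run higher.
6. Scan with fluorescein settings and plot summed products/total lane fluorescence against dose.

Keep the lipid dark, and spot unused substrate on every plate.

If loading is weak, try FuGENE HD, which delivers anionic sulfatide like DNA. Mix 1.5 µL with 5 nmol NBD-sulfatide in 1.5 µL methanol per 35 mm dish (40% of that per well, so roughly 50 wells total). Check uptake and viability against BSA in your MEFs.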